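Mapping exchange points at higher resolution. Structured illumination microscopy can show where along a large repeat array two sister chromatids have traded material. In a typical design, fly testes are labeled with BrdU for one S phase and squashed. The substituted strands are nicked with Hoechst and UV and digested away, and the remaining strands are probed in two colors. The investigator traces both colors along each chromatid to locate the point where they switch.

Better optics cannot distinguish true exchange from probe bound to damaged DNA. The conventional 45% acetic acid fixative can yield signal independent of BrdU within minutes, probably by opening both strands to exonuclease attack. False color switches could then appear, and real ones could be obscured. Use **13% acetic acid/4% formaldehyde for 4–5 minutes**. This concentration is empirical, so image a fully processed specimen lacking BrdU before mapping anything. Should it show probe signal, decrease the acid until the signal disappears while chromosomes remain traceable.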